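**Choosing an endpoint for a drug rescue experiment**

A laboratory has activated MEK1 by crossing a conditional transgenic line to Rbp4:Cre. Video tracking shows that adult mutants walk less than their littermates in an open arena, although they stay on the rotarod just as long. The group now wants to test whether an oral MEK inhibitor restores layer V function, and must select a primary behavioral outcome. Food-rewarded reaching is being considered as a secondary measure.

Most investigators would choose distance traveled, since it already separates the genotypes. However, Rbp4:Cre also activates the transgene in liver, which becomes enlarged. An oral drug reaches that organ too, so restored walking could simply reflect better general health. A hepatic cause of the inactivity remains unproven, but littermate controls cannot exclude it.

Before dosing, confirm liver recombination and compare liver weight as a fraction of body weight between genotypes. Label the outcome spontaneous activity. To claim layer V rescue, first reproduce the deficit with a brain-restricted manipulation, such as cortical injection of a Cre-dependent vector, and test the drug in those animals.

Reaching requires its own adjustment, because ordinary mild rationing can be fatal to the transgenic mice despite acceptable weights. After at least a week of home-cage sucrose pellets and two days each of habituation and shaping, give all groups one 5-minute session daily following a 2-4 hour fast. Feed freely otherwise. Pilot the shortest fast, examine body condition daily, and stop fasting for veterinary review if illness develops.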